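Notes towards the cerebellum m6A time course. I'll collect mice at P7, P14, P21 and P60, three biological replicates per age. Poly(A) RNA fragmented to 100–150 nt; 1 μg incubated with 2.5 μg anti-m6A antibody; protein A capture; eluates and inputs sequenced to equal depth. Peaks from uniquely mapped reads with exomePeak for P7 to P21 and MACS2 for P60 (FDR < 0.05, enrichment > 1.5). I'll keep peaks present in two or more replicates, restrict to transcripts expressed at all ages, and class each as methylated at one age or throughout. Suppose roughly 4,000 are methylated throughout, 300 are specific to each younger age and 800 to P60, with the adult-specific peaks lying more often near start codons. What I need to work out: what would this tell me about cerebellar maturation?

I notice that P60 is both the age that stands out and the only one analysed with MACS2. exomePeak compares immunoprecipitate with input along spliced transcripts, whereas MACS2 works in genomic coordinates with a local background model. The same FDR and enrichment cutoffs therefore don't select the same peaks, particularly around short exons and transcript ends.

Could that be large enough? The adult excess is 500 transcripts against roughly 4,000 shared ones, so disagreement of around a tenth would suffice, which is quite plausible between callers. Requiring two replicates won't help, because each carries the same bias, and restricting to expressed transcripts doesn't remove it either.

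I also know that the antibody recognizes cap-adjacent m6Am. With 100–150 nt fragments and short 5′ UTRs, that signal can overlap start codons. A caller that picks it up more readily could create my positional shift without any developmental change.

As it stands, I couldn't attribute either the adult excess or the start-codon preference to maturation, and the change of caller is my leading explanation. The shared 4,000 reasonably suggest a stable methylated core. I'd rerun all four ages through one pipeline, then compare input-normalized enrichment over a common peak set, interpreting only the differences that survive.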